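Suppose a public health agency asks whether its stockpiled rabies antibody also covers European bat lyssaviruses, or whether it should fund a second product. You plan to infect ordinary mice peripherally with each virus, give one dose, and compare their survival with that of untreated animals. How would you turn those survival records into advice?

Everything depends on when you count. With some lyssaviruses, a mouse with normal immunity can receive one dose, show a clear brain scan, outlive every control and still die of the infection. Count when the controls die, and you may promise coverage where there is only delay. Different labs get different outcomes here, so you test this antibody against each virus. Follow weights and signs in every dosing group to roughly day 100, and see whether the early survival holds. Then tell the agency that your mice support coverage only for the viruses where it did.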